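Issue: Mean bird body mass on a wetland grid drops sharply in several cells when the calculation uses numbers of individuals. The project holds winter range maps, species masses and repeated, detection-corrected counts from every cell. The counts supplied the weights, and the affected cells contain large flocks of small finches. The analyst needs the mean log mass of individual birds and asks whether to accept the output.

Accept it. Weights become suspect when they are stand-ins for local numbers, such as total population divided by range area. Those can make the wrong species dominant, and a plain average across species often does better.

Here, abundance was measured in every cell. Continue with Σnt/Σn, where n is the corrected local count and t is log mass, and estimate uncertainty from the repeat visits. The finches really do make up much of the community, so they should pull its mean down. Treating all species alike would erase that real pattern.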